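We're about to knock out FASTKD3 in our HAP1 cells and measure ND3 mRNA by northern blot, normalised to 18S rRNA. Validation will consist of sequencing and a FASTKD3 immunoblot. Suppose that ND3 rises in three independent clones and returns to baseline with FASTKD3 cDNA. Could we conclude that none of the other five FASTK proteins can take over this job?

That claim concerns five proteins that you won't have measured. A relative that can't compensate and one that isn't expressed give the same result, and neither extra clones nor rescue can separate them, since all share one background.

You could say that losing FASTKD3 raises ND3 mRNA in this stock. Going further might dismiss FASTKD2 unfairly, because parental HAP1 sometimes has none detectable. Your clones would then be short of two members. Reports from different labs conflict, and whether the absence affects ND3 in such knockouts is untested.

So survey all six in your parent by RT-PCR and immunoblot, using both lysate and enriched mitochondria, with 143B to show that the FASTKD2 assays work. If it's missing, say so and limit the claim to expressed members, or restore it in both parent and knockout. A smaller ND3 rise after restoration would support compensation.

Repeat the family blots on the clones too, looking in both directions. FASTKD3 loss can lower FASTKD5, which could make part of your phenotype indirect, so check that the cDNA brings FASTKD5 back as well.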